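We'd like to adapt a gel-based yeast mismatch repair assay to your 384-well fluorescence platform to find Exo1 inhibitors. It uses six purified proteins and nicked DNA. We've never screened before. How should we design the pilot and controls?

I'd screen Exo1 alone and keep your six-protein assay for confirmation, since the full system gives hits against every component.

- Use a fluorophore-quencher DNA substrate in 20 µL, starting around 20 nM, and titrate Exo1 for linear rates below 20% conversion. Include 0.01% Triton X-100 to limit aggregation.
- Give each plate 16 to 32 wells each of DMSO and no-enzyme controls, and check catalytically dead Exo1 once for contaminating nucleases.
- Confirm tolerance of 1% DMSO and Z′ above 0.5 on three days, then pilot about 2,000 compounds at 10 µM in duplicate.
- Retest hits by dose response, counterscreening for fluorescence interference, DNA binding and Rad27 inhibition.

Reserve one enzyme batch for everything, and check that your gel assay really depends on Exo1 by omitting it alone. If product persists, try Msh2-Msh6 in slight molar excess over PCNA trimer to suppress background from Pol delta strand displacement. If you want pathway inhibitors too, we could miniaturize the full reaction later.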